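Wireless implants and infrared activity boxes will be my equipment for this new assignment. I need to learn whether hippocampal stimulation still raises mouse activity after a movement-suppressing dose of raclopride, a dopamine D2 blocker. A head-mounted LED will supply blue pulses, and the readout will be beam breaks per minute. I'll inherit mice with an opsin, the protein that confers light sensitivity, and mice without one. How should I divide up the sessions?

I shouldn't reserve the drug for opsin animals. In the open field, opsin-free mice given 1 mg/kg raclopride move more during green pulses to the ventral hippocampus, unlike undrugged ones. Should my setup share that behaviour, I'd be crediting ordinary beam breaks to stimulation.

I'll first record drugged opsin-free mice twice, wearing the device both times, with LED-on and LED-off sessions counterbalanced. Equal climbs over the same minutes would mean drift, so I'd stagger onset and compare matching times. A more positive change with the LED would implicate light, so I'd try an opaque cap and retest.

For the main experiment, everyone gets raclopride and saline in balanced order, three days apart, with matching light and exposure history. I'll subtract baseline from light-on counts per minute, without converting to percentages, and keep treatments separate. Survival requires a confidence interval above zero for the drugged opsin-minus-control difference.

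My benchmate asks, "Can you count on the cap to fix it?"

No, it's untried here, and escaping light may not be responsible. I'll keep it if the retest supports it, and use drugged controls regardless.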